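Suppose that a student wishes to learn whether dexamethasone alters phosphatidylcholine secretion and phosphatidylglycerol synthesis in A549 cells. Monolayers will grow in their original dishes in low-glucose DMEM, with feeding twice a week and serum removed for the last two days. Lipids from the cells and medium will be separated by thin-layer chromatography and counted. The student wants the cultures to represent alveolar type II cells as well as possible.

Harvest on day 7 for secretion, and between days 4 and 7 for phosphatidylglycerol synthesis. For the preceding 48 hours, supply carbon-14 acetate at 0.5 µCi/mL without serum, and express the counts per milligram of cell protein.

Allowing three weeks for differentiation defeats the purpose. In these cultures, secretion peaks after about a week, while phosphatidylglycerol synthesis dwindles to almost nothing by day 25. Aged monolayers may appear mature, but many of their cells are dying. To obtain both measurements from one set of dishes, label on day 5 and collect on day 7.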